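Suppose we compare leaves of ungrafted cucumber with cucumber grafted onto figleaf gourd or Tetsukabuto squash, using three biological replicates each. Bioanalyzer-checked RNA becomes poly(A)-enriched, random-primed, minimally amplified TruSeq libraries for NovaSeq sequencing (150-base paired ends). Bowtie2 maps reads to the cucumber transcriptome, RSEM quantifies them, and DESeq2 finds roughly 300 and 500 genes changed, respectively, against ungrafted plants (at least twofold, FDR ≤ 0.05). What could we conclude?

Every sampled leaf is cucumber, whatever roots it grew on, so each comparison follows the same transcript sequences through the same workflow. Poly(A) selection, random priming, PCR and mapping do favour some transcripts over others, but to create a false change they would have to treat a given transcript differently between groups. A transcript recovered at half efficiency in every library keeps its true fold change.

There is little reason to expect such a difference here. RNA integrity was checked, amplification was minimal, and the reference fits all three groups equally. Any RNA travelling up from the rootstock should be a tiny share of the leaf total. RSEM apportions ambiguous reads by the same rules throughout, and DESeq2 adjusts for library depth and composition. These steps are very unlikely to manufacture hundreds of consistent twofold differences.

We can conclude that roughly 300 genes differ in leaf transcript abundance in plants grafted onto figleaf gourd, and roughly 500 in those grafted onto Tetsukabuto, relative to ungrafted cucumber. Each list describes the overall effect of being grafted onto that rootstock, including the graft itself. The FDR threshold aims to keep false discoveries to about 5%, while three replicates will miss some real changes. The lists are a sound basis for examining shared genes, enriched pathways and candidates for functional work.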